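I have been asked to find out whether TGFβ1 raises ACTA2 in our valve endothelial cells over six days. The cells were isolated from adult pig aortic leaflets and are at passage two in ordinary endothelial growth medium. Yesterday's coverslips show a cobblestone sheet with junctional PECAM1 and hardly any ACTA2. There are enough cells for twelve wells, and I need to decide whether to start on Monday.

Can I trust the starting stain? It can mislead when stem-cell progenitors have been specified with BMP4 and TGFβ1 alongside VEGF, because those cells may later turn mesenchymal unprompted. Mine came from adult leaflets and never went through that specification, so there is nothing to rederive. I will start on Monday with six treated wells and six vehicle wells, then score ACTA2 and PECAM1 in both. Labs report mixed experience with stability, and my usual vehicle wells will show how ours hold up.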